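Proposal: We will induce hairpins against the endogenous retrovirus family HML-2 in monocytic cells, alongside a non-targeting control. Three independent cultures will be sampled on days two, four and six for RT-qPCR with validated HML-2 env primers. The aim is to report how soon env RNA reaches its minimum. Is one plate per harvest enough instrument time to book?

Review: The booking depends on whether a single silencing treatment is being used to assign an effect to its target. Such treatments can depress connected processes, and the target then collects credit for them all. Hairpins against HML-2 can lower distant retroviral families, possibly through inflammatory feedback, so a claim about interferon would require room to assay those families too.

That error needs an outcome to which several families contribute. Here the outcome is HML-2's own RNA, measured with validated primers, and other families' transcripts aren't counted in it.

One plate per harvest is enough. Run env, reference genes and no-reverse-transcriptase controls, calculate 2^(−ΔΔCt) against each day's non-targeting cultures, and report the time course as proposed.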